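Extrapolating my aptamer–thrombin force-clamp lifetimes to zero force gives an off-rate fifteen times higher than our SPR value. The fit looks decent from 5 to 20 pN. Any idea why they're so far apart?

Most likely the two methods are measuring different barriers. Pulling at 5 to 20 pN can suppress an outer barrier that limits spontaneous dissociation, or open another route, such as unfolding the aptamer. A Bell fit can then look good and still overestimate the zero-force off-rate. Add points at 1 to 3 pN, where lifetimes rising above the fitted line would support this.

The SPR value could also be too slow, because thrombin readily rebinds to a dense aptamer surface. This is the quickest thing to test: add about 1 µM free aptamer during dissociation. If the decay speeds up, repeat with five to ten times less immobilised aptamer and a flow of 50 to 100 µL/min.

Then check the clamp data. Missing brief events at high force flattens the slope and raises the extrapolated rate, so include the dead time in your fit. Treat bonds that outlast the hold as censored, and test your anchors with a continuous tether, since their failures add to the apparent rate.

Match temperature and buffer throughout, especially potassium if the aptamer is a G-quadruplex. If the gap survives, use a solution chase with labelled aptamer to settle the unloaded rate, and report your intercept as an apparent rate for that pulling geometry.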